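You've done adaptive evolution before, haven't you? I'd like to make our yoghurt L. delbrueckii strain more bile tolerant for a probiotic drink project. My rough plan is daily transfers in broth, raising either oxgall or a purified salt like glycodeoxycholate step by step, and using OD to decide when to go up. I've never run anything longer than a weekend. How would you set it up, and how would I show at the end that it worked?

I haven't run one myself, but I'd use oxgall from a single lot, since it selects for broader tolerance and glycodeoxycholate precipitates as cultures acidify. At 0.1%, glycodeoxycholate may also slowly gel Gifu anaerobic medium (GAM), spoiling OD readings and transfers. Other broths may differ, so if you choose it, check that cultures still pour at each step.

Grow three to five independent lines, plus bile-free controls, in MRS at 37°C. Start at a dose that halves growth, testing 0.01 to 0.3% first. Transfer 1:100 daily, raising bile about 25% once OD recovers for three transfers. Keep the previous tube in case a line crashes. Allow six to eight weeks, freezing the ancestor and weekly samples in 20% glycerol and streaking for contamination.

Finally, passage single colonies without bile about five times to exclude temporary adaptation. Compare them with the ancestor and controls by plate counts after three hours in 0.3% oxgall, in three independent runs. Confirm strain identity, milk acidification and unchanged antibiotic susceptibility.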